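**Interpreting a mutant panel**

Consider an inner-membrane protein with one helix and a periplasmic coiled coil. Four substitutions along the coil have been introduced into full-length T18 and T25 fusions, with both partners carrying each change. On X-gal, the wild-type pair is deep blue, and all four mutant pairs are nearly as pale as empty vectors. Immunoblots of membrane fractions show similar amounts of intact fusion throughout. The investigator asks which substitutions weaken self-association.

All four should be scored as weakening self-association in this assay, and the existing constructs are adequate for that conclusion.

Anchored fusions cause trouble when mutants look like wild type. The reporter can remain fully active despite a damaged periplasmic contact, perhaps because the membrane crowds the fusions together or other envelope proteins connect them. Such mutants need retesting as anchorless domains expressed in the cytoplasm. In this panel, however, every mutant has already lost its signal. There is no persistent blue colony in which a defect could be hiding, and the blots argue against degradation or failed membrane targeting.

Proceed in the ordinary way. Spot independent transformants beside wild-type and empty-vector controls, incubate them together at 30°C, and photograph them at the same time. Report the reproducible losses qualitatively, since colony color does not supply a binding constant. A substitution may disturb local folding as well as a direct contact, so avoid claiming that each residue touches the opposite subunit. Determine the consequences for activity with a separate complementation test.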